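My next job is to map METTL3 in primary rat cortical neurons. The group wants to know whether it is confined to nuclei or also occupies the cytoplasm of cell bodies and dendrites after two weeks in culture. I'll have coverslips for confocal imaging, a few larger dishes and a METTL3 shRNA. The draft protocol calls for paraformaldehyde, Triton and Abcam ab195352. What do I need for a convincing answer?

I should order Proteintech 15073-1-AP and start with it at 1:100. In human cell lines, it stains both nuclear and cytoplasmic METTL3, whereas ab195352 gives good nuclei and next to nothing outside them. Whether that carries over to primary cells or to rat remains open, but dark dendrites with ab195352 would give me no grounds for calling the protein absent.

My shRNA alone wouldn't expose the problem. The Abcam antibody passes knockdown validation, because the signal it does give is real. Nor would a good western vouch for the images, since it detects both pools on blots. I also won't bank on a different fixative or a fresh lot to rescue it.

Here is my order of work:

1. I'll prepare control and METTL3-depleted neurons from the same culture, and verify depletion by western blot.
2. I'll fix with 4% paraformaldehyde for 10 minutes, permeabilize with 0.5% Triton X-100 in PBS for 10 minutes, and stain with 15073-1-AP. DAPI and MAP2 will outline nuclei and dendrites.
3. I'll image both groups with identical settings. Signal outside the nucleus counts only if the shRNA reduces it.
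4. I'll fractionate the larger dishes and blot nuclear and cytoplasmic extracts, with lamin B1 to reveal nuclear contamination. The ab195352 can be put to use here.
5. If the neurons tolerate transfection, I'll express Myc-tagged METTL3 and stain with anti-Myc for an independent view.
6. If I need a positive control for the staining, I'll include MDA-MB-231 cells given 5 mM aspirin plus 3 mM nicotinamide for 24 hours.

Should the neuronal cytoplasm look empty while a clean cytoplasmic fraction gives a clear band, I'll conclude that staining is missing the pool and report the distribution from the blots. Where the two agree, I'll build the map from the 15073-1-AP images.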